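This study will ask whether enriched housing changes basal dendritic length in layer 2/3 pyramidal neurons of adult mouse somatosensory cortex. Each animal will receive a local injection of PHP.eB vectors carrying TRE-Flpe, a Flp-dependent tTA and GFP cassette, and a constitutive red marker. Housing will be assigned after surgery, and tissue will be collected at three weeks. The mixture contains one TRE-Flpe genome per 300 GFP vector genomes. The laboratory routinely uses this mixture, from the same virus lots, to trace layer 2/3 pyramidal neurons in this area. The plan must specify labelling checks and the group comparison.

The fraction of infected neurons that turn green depends on how readily leaky Flpe starts tTA feedback, which differs between cell types. A ratio therefore needs fresh titration when it is carried to another population, such as from hippocampus to Purkinje cells. Here the population, serotype and lots match those already in routine use, so we will keep 1:300 without a new dilution series.

1. We will inject about 250 nl of the established mixture, keeping the GFP vector at around 60% of its volume.

2. We will image native fluorescence and record green cells as a fraction of red pyramidal cells. Injections with weak red signal will be excluded as delivery failures.

3. An analyst blind to housing will trace separable basal arbors slightly away from the injection centre, using the same inclusion rules throughout.

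4. We will average dendritic length within each mouse and compare groups by Welch's t-test, reporting the difference and its 95% confidence interval. The mouse will be the unit of replication.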